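I would have blamed the imported enzymes. When E. coli K-12 is used to attach foreign sugar chains to a protein, most of the protein can stay bare. Yet the obstacle is the host's own remnant surface-sugar genes, possibly competing for precursors. A pathway written off as "absent" can still shape a result. With that in mind, I turn to my protocol.

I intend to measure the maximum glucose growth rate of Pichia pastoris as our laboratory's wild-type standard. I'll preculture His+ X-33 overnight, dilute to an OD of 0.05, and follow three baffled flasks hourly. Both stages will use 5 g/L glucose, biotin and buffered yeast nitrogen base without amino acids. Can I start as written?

I too am relying on a yes-or-no label for an old stock's pathway. Such labels hide partial states, whose effects get assigned to the experiment. K-12's pathway is incompletely gone, while mine is incompletely restored: X-33 came from the auxotroph GS115, and its His4 remains defective (C557G). It grows slowly without histidine, so I risk setting our standard too low.

The protocol needs changing, and since my problem is a shortage, the cure is feeding where theirs was deletion. I'll add 40 mg/L filter-sterilized histidine to the overnight and the flasks, with an 80 mg/L set to test whether that suffices. This won't touch the more than 70 other inherited mutations, so the number we call wild type will come from Y-11430 (CBS7435).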